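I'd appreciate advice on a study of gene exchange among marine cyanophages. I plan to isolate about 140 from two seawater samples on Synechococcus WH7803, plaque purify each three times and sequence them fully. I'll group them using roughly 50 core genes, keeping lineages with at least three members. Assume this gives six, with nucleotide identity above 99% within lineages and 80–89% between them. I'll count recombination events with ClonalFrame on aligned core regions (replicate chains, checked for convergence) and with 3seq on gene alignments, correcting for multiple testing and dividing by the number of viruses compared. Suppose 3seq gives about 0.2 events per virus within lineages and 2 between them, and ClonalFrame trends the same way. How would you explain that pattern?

It is tempting to read this as more exchange between lineages, but both methods need sequence differences to see an event. A 500-base tract swapped within a lineage carries fewer than five differences, often none, whereas one swapped between lineages carries roughly 55–100. The first will rarely reach significance in 3seq, especially after correction, while the second is usually conspicuous. ClonalFrame looks for clusters of substitutions, so it shares this blind spot, and its agreement is not independent confirmation. Neither convergence checks nor dividing by virus number restores invisible events.

The bias points in the direction of your result and could easily exceed tenfold. If you detected only 5% of within-lineage events, 0.2 would represent four per virus. Simulate known exchanges at your observed divergences and run both methods to measure their sensitivity.

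Your pattern would show that lineages have exchanged genes, but unequal detectability could explain the entire difference in counts. Recombination within lineages could be just as frequent, or more so.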